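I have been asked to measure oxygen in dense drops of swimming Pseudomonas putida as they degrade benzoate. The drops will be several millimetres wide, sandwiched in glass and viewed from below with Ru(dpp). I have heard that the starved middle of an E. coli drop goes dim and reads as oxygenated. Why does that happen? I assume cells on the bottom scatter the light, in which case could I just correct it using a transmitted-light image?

I am treating my explanation as firmer than it is. In E. coli, respiration uses up oxygen before it reaches the middle, the cells there stop swimming and become concentrated, and the signal dims. That much I can build on. Scattering by the settled layer is the best bet for the dimming, but a larger number of cells along the light path might do the same without any settling. I also shouldn't assume that P. putida on our microscope will match E. coli.

First I'll estimate the penetration length, L = √(D·c_sat/(k·n)), from oxygen diffusivity, saturation in molecules/mL, uptake per cell per second and cells/mL. I need k for my organism on benzoate. If my radius exceeds L, I should expect a starved centre.

The essential thing is to collect bright-field with every fluorescence frame. I'll look for a packed region that has stopped swimming and draw round it each time, since it may shrink or go away. Those pixels get masked and described as inferred anoxic. Left in, any dimming there would add imaginary oxygen to my total.

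For the motile shell I'll use c = (I₀/I − 1)/K, getting the unquenched intensity I₀ and the constant K from standards, and sum over the shell's volume. Oxygen should run down to nearly nothing at my outline. An inward rise would send me back to the images.

My transmitted-light correction might work, and might be as good as masking, but it needs a test with a known answer. I'll seal fully deoxygenated dye with settled P. putida at core density in our chamber, next to anoxic dye alone. The complete conversion, correction included, has to give zero for both.

I'll convert any dilute, uniform drops whole. Wherever a core appears, I'll report shell oxygen only until my correction passes.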